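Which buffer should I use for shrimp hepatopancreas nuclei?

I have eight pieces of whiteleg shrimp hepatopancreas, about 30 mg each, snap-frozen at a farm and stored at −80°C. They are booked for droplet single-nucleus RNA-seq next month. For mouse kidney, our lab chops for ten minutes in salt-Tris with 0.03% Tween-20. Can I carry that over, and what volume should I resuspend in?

Leave out the Tween and shorten the chopping. Frozen hepatopancreas gives up its nuclei as it thaws in buffer, so your kidney protocol would soak bare nuclei in detergent and could ruin them. Don't count on RNase or protease inhibitors to protect them.

Make a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. Mincing buffer is 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. Wash buffer is half-strength stock with 40 U/mL RNase inhibitor.

Drop each piece from dry ice into 1 mL of ice-cold mincing buffer. Mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. Without incubating, strain through 40 µm and then 20 µm. Rinse through with 1 mL mincing buffer, add 3 mL wash buffer, and spin at 500 g for five minutes at 4°C. Resuspend in 600 µL wash buffer.

These timings aren't proven optima, so stain a practice preparation and check for smooth, intact nuclei.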